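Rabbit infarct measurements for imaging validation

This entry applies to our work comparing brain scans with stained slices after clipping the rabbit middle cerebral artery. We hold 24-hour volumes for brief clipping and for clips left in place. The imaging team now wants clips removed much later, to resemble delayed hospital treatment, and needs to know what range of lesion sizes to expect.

1. Pilot each late removal time beside a permanent group before quoting a range. The permanent volume is not a maximum, because returning blood may add injury even after earlier times have reached a plateau. Spontaneously hypertensive rats can match it with release at two to four hours, yet exceed it by about half at six.

2. Take the rabbit estimate from that pilot. Evidence across laboratories is inconsistent, and neither the rat timing nor the size may transfer.

3. See that the vessel refills, since failed reopening imitates permanent occlusion.

4. Match anesthesia and feeding, check glucose before removal, and sample 24 hours after clipping, because each can shift lesion size.

5. Sum (opposite hemisphere area − surviving area on the clipped side) × slice thickness to limit inflation by edema. Also report the opposite to clipped hemisphere ratio, since residual swelling may still contribute.

6. Examine swelling and shams before rejecting unusually large lesions. More swelling with undamaged shams is consistent with a real effect of late reflow.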